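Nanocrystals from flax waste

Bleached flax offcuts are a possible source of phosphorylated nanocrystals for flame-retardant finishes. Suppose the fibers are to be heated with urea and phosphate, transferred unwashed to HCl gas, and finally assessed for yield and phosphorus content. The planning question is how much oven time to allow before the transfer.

Heating only until the fibers look dry risks the batch, since urea lingers after the initial drying. The danger is known from cotton containing urea, phosphoric acid and monosodium phosphate. After a curtailed cure, that unwashed material blackens for good almost on contact with room-temperature HCl gas, while 72 hours at 105 °C keeps it from doing so. Flax may respond similarly and should receive the same precaution. Cure it at 105 °C in a vented oven for the entire 72 hours, and accept a little browning of the surface.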